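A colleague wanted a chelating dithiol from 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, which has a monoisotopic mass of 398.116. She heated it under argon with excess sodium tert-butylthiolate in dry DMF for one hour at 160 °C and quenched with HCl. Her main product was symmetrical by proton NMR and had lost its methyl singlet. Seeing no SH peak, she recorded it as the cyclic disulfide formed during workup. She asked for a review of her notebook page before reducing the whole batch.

The page settles the oxidation state without establishing that both sulfurs remain. Under these conditions, a 2,2′-bis(methylthio)biaryl can lose one sulfur and give mainly the dibenzothiophene. That compound is also symmetrical and lacks both SMe and SH signals, so it explains everything she recorded and should be her first candidate.

She should obtain a high-resolution mass spectrum with soft ionization. The calculated neutral masses are 370.085 for the dithiol, 368.069 for the disulfide and 336.097 for 2,8-diphenyldibenzothiophene. If the lightest species might be a fragment, sulfur analysis will resolve the doubt.

Meanwhile, she should find the protons ortho to the biaryl bond, which have splittings of about 2 Hz or less. A shift well above δ 8 in CDCl₃ would suggest the bay protons of the closed ring, although she should compare similarly substituted compounds. She can also try borohydride on a small portion, since it reduces a disulfide but should leave a dibenzothiophene unchanged.

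The scope and temperature threshold of this closure are not established. To obtain her dithiol, she could try cooler or shorter reactions, checking the sulfur count each time.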